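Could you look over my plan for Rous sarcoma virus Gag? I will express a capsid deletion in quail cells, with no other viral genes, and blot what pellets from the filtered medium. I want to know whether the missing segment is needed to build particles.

Add electron microscopy, because pelleting shows only sedimentable Gag. In HEK293T cells, HIV-1 Gag without its capsid N-terminal domain gives a band despite showing membrane patches and no recognizable particles. Whether your avian mutant does likewise is unknown.

Fix the producer cells at 48 hours in 2.5% glutaraldehyde and examine thin sections beside full-length and empty-vector controls. Repeat if full-length Gag lacks spheres. Patches alone mean abnormal assembly, and claiming no particle release requires imaging the pellet too. Call the segment unnecessary only if you see spherical buds and free particles.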